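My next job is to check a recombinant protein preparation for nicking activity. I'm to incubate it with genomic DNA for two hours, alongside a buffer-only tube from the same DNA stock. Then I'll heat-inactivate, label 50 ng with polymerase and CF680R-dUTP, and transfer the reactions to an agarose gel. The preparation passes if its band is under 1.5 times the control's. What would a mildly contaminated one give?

People will ask whether one sample started out more damaged, but both come from one stock. The weaker point is that I'd be treating a band from a crude mixture as a pure substance. A gel reports only mobility, so whatever matches the product's mobility is added to its total. In assays of lipid attachment to the protein LC3B, a lipid-free intermediate can sit in the product band and make inactive reactions look active.

My version would be fluorescence that no polymerase put there, raising both numerator and denominator. If it were twice the control's real signal, a true doubling would read as four over three. A contaminated preparation could pass.

And CF680R-dUTP is known to bring fluorescent impurities that comigrate with genomic DNA, although I'll have to measure how much. So every stopped reaction goes through a P30 gel-filtration spin column before it reaches a well. I'll check that no-DNA and no-polymerase controls are practically empty after the same treatment, subtract the latter, and normalize to recovered DNA before applying the 1.5-fold limit.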